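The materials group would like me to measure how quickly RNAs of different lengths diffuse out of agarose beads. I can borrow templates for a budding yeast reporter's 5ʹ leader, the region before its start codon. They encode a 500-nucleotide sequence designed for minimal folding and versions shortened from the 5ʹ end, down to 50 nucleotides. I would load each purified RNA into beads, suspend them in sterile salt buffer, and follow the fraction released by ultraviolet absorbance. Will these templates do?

This kind of series causes trouble when the readout is translation. In budding yeast reporters, it exaggerates the cost of a long leader relative to a design that excludes repressive cytosine-rich motifs and keeps the capped end constant.

My tubes, though, will hold RNA, agarose and buffer. Whether the motifs or the changing cap end produce that extra repression, it requires translation, and nothing here gets translated. Minimal folding is the property I want for comparing diffusion. I'll transcribe the templates as they are and plot release half-time against length.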